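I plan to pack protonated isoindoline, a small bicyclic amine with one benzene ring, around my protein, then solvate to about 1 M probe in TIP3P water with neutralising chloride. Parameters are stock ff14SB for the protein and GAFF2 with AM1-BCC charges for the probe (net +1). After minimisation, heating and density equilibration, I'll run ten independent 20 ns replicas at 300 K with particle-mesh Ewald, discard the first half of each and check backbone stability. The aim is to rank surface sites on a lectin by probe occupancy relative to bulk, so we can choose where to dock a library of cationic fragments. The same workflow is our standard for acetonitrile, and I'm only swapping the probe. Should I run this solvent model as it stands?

I'm swapping a small, neutral, water-miscible probe for an aromatic salt, so I need to see which assumptions carry over. The ff14SB, GAFF2 and TIP3P combination is compatible, and protonation is reasonable for this secondary amine near neutral pH. The backbone check should catch gross distortion of the lectin.

Packing probes around the protein gives them a head start at the surface. With diffusion of roughly 1 nm²/ns, a free probe travels about 8 nm in the discarded 10 ns. That should erase the starting shell, provided the molecules move independently.

The chloride is there to neutralise, but one ion per probe means about 1 M chloride. The nominal Debye length falls to 0.3 nm, against 0.8 nm at physiological ionic strength. That weakens the attraction of acidic patches relative to aromatic contacts, which could reorder the very sites I want to rank for cationic fragments.

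The same screening means I can't rely on positive charge to keep the probes apart. At 1 M their average spacing is only about 1.2 nm, and less in the starting shell. Their benzene rings can stack while chloride bridges their ammonium groups, and stock fixed-charge parameters aren't tuned to get that balance right in concentrated solution. Clustering is therefore a real risk, though I haven't measured it, and success with acetonitrile says nothing about it.

If clusters form, one lodged on the lectin would look like a hotspot, while depletion of free probe would distort the bulk reference. A wrong reference alone would rescale all sites equally, but surface clusters would change their order. Ten replicas starting from packed shells could agree on that artefact, all with stable backbones.

Dropping to about 0.15 M restores realistic screening and reduces the drive to cluster. A solvent volume of 500 nm³ would still hold about 45 probes, so I expect noisier but usable maps from the pooled replicas.

I won't run the model as it stands. I'll use about 0.15 M probe dispersed through the solvent, and first run a protein-free box at that concentration to check cluster sizes. I'll launch the ten replicas only if associations there stay small and transient.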